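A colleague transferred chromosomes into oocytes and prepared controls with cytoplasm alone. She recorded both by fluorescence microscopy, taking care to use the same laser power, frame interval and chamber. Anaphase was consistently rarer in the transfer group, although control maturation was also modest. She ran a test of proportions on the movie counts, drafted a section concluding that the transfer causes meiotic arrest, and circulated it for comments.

Manipulated oocytes can be more easily harmed by imaging than their controls. Matching the acquisition settings therefore leaves open whether this arrest would occur in an incubator. Consistency and statistical significance cannot settle the matter, since unequal sensitivity would act in every session.

The modest control maturation deserves attention first. She should set it against the laboratory's normal incubator rate. A drop would indicate stress from recording or handling, though a match would not clear the transfer group.

My main request is for transfer and control oocytes that are never recorded, unless she already has such data showing a similar deficit. Each preparation should supply recorded and unrecorded portions of both treatments, alike in reporter injection, fusion, medium and timing. If she uses hosts at different stages, each stage needs its own comparison.

All four portions should be assessed together for polar body extrusion. Chromosome spreads should follow, as a polar body alone does not prove segregation.

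For the analysis, let D be the control proportion dividing minus the transfer proportion. The contribution that depends on imaging is D(recorded) − D(unrecorded). Its standard error is approximately the square root of the four p(1−p)/n terms added together, with p the proportion dividing and n the count in each portion. She should inspect preparations individually for agreement.

She may ascribe D(unrecorded) to the transfer. If it is close to zero and its confidence interval rules out a meaningful deficit, the finding is a failure that depends on imaging. A nonsignificant result from a handful of oocytes would establish neither reading. Where imaging matters, a dish held on the stage in darkness will help separate illumination from chamber problems, and division should recover once the responsible condition is corrected.

Meanwhile, I suggest this wording: "Anaphase was less frequent after transfer during live recording, which may reflect increased susceptibility to imaging." Her descriptions of chromosome orientation can stay, provided she notes that the oocytes that divided may be unrepresentative.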